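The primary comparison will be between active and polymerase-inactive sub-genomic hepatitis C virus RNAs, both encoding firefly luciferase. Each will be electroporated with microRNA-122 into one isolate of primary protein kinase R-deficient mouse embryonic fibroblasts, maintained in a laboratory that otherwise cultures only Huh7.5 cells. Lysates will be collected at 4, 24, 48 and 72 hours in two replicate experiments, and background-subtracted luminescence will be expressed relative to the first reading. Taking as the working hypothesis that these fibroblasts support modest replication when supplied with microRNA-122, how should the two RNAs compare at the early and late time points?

Both RNAs can be translated immediately after electroporation, so early light reports delivery and translation. MicroRNA-122 also stabilises viral RNA and promotes its translation, which could prolong the signal without replication. However, it acts on both constructs, so your inactive control accounts for that. Electroporation stress and innate sensing of the input RNA should likewise be shared.

Handling alongside Huh7.5 cells raises another possibility, since even a small admixture of these highly permissive cells could mimic modest replication. That would require an actual cross-contamination event, though, and sharing a laboratory does not make one likely. A human-specific PCR would settle it cheaply, but it does not change my prediction under your hypothesis.

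Expect similar raw signals at 4 hours, when both normalised values equal one by definition. At 24 hours both will probably have fallen, with little or emerging separation. By 48–72 hours, the inactive RNA should approach background, while the active RNA persists or rebounds, at a rough guess severalfold to tenfold higher. It need not exceed its 4-hour reading and may fade as the microRNA is diluted. The late excess over the inactive control is your evidence of replication, although the exact ratio becomes unreliable near background.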